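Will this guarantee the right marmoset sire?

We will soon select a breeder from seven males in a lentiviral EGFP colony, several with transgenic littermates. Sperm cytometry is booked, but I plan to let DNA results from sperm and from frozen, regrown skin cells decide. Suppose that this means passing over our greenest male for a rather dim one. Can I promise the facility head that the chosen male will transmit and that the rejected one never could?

Your plan is the right one, but promise a little less. It separates carriers, including dim founders, from fluorescent non-carriers. It doesn't guarantee a transgenic infant in any given litter. Whether a bright, PCR-negative male could very occasionally transmit from germ cells below the detection limit is also unsettled, so call him a probable non-carrier.

Neither point is a reason to favour green sperm. In these colonies, a non-carrier born alongside a transgenic sibling can put about a third of his sperm in the EGFP gate, even with clean gating. A founder with less than a tenth can father transgenic young. The population can brighten as a whole, so the score reflects how much of one peak lies over the threshold.

Here is how to make your decision hold up.

1. Run transgene PCR on every male's sperm DNA. Include a host gene for DNA quality, wild-type DNA as the negative, and diluted carrier DNA for sensitivity. Take most care here, because those dilutions define what a negative means.
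2. Establish skin fibroblast cultures, freeze them, thaw them, and give them no fewer than 5 days back in culture. Then test for the transgene with a beta-actin control.
3. Don't substitute blood or untreated skin if time runs short. Both contain littermates' cells. Among offspring of founders and wild-type mates, expect about a third of initial positives to disappear after the fibroblast treatment.
4. Check the treatment on cultures from females with male littermates. They should come out negative for the Y-linked gene SRY.
5. Use the ejaculate sampled for PCR in your cytometry session. Remove dead cells, doublets, round cells and debris, and place the gate using two or three wild-type males that had no transgenic littermate. Make no forecast from the percentages.

If the dim male is positive in both sperm DNA and treated fibroblasts, and the greenest is not, breed the dim one.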